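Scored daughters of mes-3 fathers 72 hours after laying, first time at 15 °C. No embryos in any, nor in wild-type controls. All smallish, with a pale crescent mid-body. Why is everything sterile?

They're almost certainly just too young. The pale crescent is the developing vulva of an L4 larva, which fits their small size and the lack of embryos in your wild-type controls. Development takes roughly one and a half times as long at 15 °C as at 20 °C, so 72 hours gets you to about L4, and egg laying starts around four to five days after the eggs were laid.

Keep the plates at 15 °C and score again in about 48 hours. While the crescent is visible, pick the daughters onto fresh seeded plates, ideally one each. This matches them by stage and gets them away from their brothers before they mate, which could mask a sperm defect. Take the slower ones too as they reach L4, so that you don't select for the healthiest animals.

Start scoring once essentially all the controls are carrying embryos. Fertile daughters will have embryos in the uterus and eggs on the plate. Sterile ones will be adult-sized with a finished vulva and an empty uterus, often with clear patches where the gonad should be. Give any empty animals another 24 to 48 hours before calling them sterile, then check a few by DIC or DAPI staining for the reduced germline you'd expect from a mes defect.

If the plates have already gone, repeat with a four to six hour egg lay, pick L4s on day three or four, and score two days later. Should the controls still be empty by day six, check that they have food and put a thermometer on that shelf, since even a degree colder slows them noticeably.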